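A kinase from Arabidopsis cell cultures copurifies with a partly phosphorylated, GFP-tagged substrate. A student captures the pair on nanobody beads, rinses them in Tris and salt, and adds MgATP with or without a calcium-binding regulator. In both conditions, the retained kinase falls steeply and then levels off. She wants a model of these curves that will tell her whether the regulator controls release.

Begin with the history of each molecule. Phosphate transfer leaves ADP in the kinase, and rinsing can remove it without separating the proteins. The beads may therefore carry two populations.

Let P be the fraction that retains ADP and resists release during the assay. The empty remainder binds ATP freely and leaves with rate constant k. Adding the two gives the retained kinase, normalized to substrate and time zero:

F(t) = P + (1 − P)exp(−kt).

A regulator of ADP departure can act only on P. If rinsing makes P small, even a powerful regulator changes little, and the steep drop mostly reflects sample handling.

The remedy is to raise P first. Incubate the beads with 10 µM ADP and 10 mM MgCl₂, extending loading until ATP-only release stops declining. Without rinsing, add buffer, 100 µM ATP, regulator, or both, keeping the nucleotide ratio fixed wherever ATP is added. Fit these alongside unloaded samples.

The model predicts that loading shrinks the drop and the regulator restores release. Treating 1 − P as the empty fraction remains a rough inference until bound ADP is measured.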